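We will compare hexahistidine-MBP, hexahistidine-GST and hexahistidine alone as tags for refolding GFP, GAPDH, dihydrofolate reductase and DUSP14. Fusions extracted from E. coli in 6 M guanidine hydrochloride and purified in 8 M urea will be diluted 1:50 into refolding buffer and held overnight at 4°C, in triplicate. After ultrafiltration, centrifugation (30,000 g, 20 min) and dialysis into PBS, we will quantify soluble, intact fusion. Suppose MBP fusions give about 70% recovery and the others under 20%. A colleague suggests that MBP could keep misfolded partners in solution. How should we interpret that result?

The obvious reading of 70% recovery against less than 20% is that MBP helps its partners refold much better than GST or the histidine tag alone. Triplicates would establish whether that gap is reproducible, and measuring intact fusion would exclude the possibility that we had merely recovered cleaved MBP.

That reading requires soluble protein to be folded protein, which is the assumption our colleague questions. MBP refolds readily, is very soluble and, at roughly 42 kDa, is at least as large as each partner's polypeptide chain. It can keep an attached, misfolded protein in solution, either as a monomer or in small aggregates. Spinning at 30,000 g for 20 minutes removes precipitate but leaves these species behind, and they would also be retained during ultrafiltration and dialysis. The error would favour MBP specifically, because misfolded protein with the other tags is more likely to precipitate. It could therefore account for the whole difference. For example, 70% recovery with a tenth of it active gives less useful protein than 15% recovery that is fully active.

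We will therefore measure folding of each partner directly, using fluorescence for GFP, NAD+ reduction for GAPDH, dihydrofolate-dependent NADPH oxidation for dihydrofolate reductase and phosphatase activity for DUSP14. Each will be expressed per mole of fusion and compared with a native standard. Where the constructs allow, we will repeat the assays after cleaving the tag, since a tag can hinder activity and a misfolded partner often precipitates once released. Size-exclusion chromatography will reveal soluble aggregates. Tags will then be ranked, separately for each partner, by active protein recovered per mole of starting material.

As it stands, the result would show that MBP improves soluble recovery. We will claim better refolding only for those partners whose yield of active protein also rises.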